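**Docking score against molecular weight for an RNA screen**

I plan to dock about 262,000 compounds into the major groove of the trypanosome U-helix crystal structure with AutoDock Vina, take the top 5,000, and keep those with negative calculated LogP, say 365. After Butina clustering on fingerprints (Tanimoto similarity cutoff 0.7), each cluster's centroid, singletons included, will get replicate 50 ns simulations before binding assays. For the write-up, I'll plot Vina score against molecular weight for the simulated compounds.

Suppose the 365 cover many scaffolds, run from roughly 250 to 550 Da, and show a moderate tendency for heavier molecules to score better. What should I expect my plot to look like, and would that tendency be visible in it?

If the finished plot misled you despite sound docking and simulations, the place to look would be the choice of centroids, which none of those checks examines. Fingerprints do carry some size information, and larger molecules with shared cores can cluster more readily, so clustering could in principle thin out one end of your range. To erase the trend, though, it would have to remove most of the light or heavy compounds, or consistently pick members that score atypically for their weight. That is unlikely here. Butina never sees the scores, a similarity of 0.7 generally merges only close analogues, and you are keeping singletons. With many scaffolds, you should retain much of the set, with each centroid resembling the compounds it replaces.

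The other concern is that taking the top 2% or so compresses the score range, which weakens correlations relative to the whole library. However, your moderate tendency is already present in the 365, after both that cut and the LogP filter, so it will not be weakened by them again.

Expect a slightly thinned version of the plot for all 365, probably with a couple of hundred points or more as a rough estimate, spanning nearly the full 250 to 550 Da. The cloud should slope downward, with heavier compounds having more negative scores, considerable scatter, and a flat upper edge at your score cutoff. The tendency should be visible at about the same strength. Since Vina tends to reward additional atomic contacts, describe it as a trend in score and leave affinity to the assays.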